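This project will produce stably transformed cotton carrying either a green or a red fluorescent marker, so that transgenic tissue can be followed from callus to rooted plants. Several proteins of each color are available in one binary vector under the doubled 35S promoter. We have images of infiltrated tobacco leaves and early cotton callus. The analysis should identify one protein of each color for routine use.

The usual approach is to accept any protein that glows in tobacco or callus, treating variants of one color as interchangeable. However, equally bright calli can give very different somatic embryos. With the same vector and promoter, G3GFP turns pale while sfGFP and Clover stay bright. We will therefore base our choice on differentiated tissue.

1. **Set references.** We will use sfGFP for green and tdTomato for red. Because tdTomato is twice the usual size, the dimmer but stable mCherry will be considered for fusions. We will not depend on G3GFP or on mRuby2, which is barely detectable in embryos.
2. **Regenerate in parallel.** Each candidate will accompany its reference through culture, with several independent lines per construct and an empty-vector control. Tobacco images will establish only that the constructs work.
3. **Image at three stages.** We will record callus, stage-matched embryos at about four months, and regenerated organs, keeping settings fixed within each color.
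4. **Calculate relative brightness.** At each stage, R = (candidate − empty vector) / (reference − empty vector).
5. **Interpret the change.** If R drops after differentiation across lines, we will suspect the variant. Doubled 35S can drive strong signal in these embryos, and a bright reference excludes general promoter inactivity. If both proteins fade, we will investigate the promoter or tissue.
6. **Check dim samples.** PCR and western blotting will precede any call of untransformed or silenced. Old leaves can look dim despite abundant green protein, so we will favor young ones.
7. **Confirm inheritance.** Fluorescence must segregate with the transgene in the next generation.

We will adopt proteins that stay easily visible after differentiation. The expected rankings are qualitative, come from one cultivar and may include insertion effects, so our own independent lines will decide. This analysis will not explain the fading, whose cause is unknown.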